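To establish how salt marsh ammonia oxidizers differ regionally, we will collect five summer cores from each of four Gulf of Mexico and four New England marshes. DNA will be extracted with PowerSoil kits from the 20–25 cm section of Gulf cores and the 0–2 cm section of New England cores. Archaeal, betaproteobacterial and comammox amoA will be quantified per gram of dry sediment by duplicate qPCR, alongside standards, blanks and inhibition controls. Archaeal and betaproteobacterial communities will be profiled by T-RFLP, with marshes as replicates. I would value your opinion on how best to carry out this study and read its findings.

I start with what the assays respond to, which is amoA DNA in the particular slice extracted. Every Gulf sample comes from 20–25 cm and every New England sample from 0–2 cm, so region and depth change together. Ammonia oxidizers need oxygen, which usually penetrates only millimetres into waterlogged marsh sediment. The surface slice includes that oxic layer, while the deep slice is likely to be mostly anoxic and often sulfidic, with oxygen confined to roots and burrows.

If the regions were actually identical, what would I see? I would probably still find fewer amoA copies in the Gulf samples, different T-RFLP profiles, and quite possibly a higher archaeal share, since many archaeal oxidizers tolerate low oxygen. Some deep signal could also come from dormant cells or buried DNA. Roots may soften the gradient, but changes of tenfold or more over this depth are plausible, as large as any regional difference I would expect. Expressing copies per dry gram does not remove that effect, and standards, blanks and inhibition controls would all pass. Replicate marshes would simply reproduce the same confounding, which no statistical adjustment could separate.

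I would therefore change the sampling before collecting anything. I would take 0–2 cm from every core in both regions as the main comparison and, if the deeper community matters, add 20–25 cm from every core too, giving 80 extracts instead of 40. I would match vegetation zone and tidal elevation, record salinity and redox conditions, and test region, depth and their interaction with marshes as replicates. Differences at matched depths could then be read as regional differences in gene abundance and composition. If the present design is kept, its findings show only how deep Gulf sediment differs from surface New England sediment, and cannot establish a regional difference.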